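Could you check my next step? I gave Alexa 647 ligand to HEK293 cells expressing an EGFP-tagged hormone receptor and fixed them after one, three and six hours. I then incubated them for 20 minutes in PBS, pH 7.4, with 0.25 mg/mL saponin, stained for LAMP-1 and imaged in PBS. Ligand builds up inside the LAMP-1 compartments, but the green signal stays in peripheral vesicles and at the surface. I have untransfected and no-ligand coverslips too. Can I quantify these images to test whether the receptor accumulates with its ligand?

The standard analysis measures green intensity within LAMP-1 outlines, and its weakness is that EGFP can be present yet dark. That concern applies to acidic compartments in live cells, and it can persist in cells that were fixed but never permeabilized. Your staining protocol already included saponin at neutral pH, so go ahead with the images you have.

Draw the outlines from LAMP-1 alone, subtract the background measured in untransfected cells, and calculate the share of each cell's EGFP that falls inside them. Do likewise for ligand. Compare each time point with the no-ligand coverslips, using matched acquisition settings.

If the green signal there is at background, write that receptor-EGFP was not detected in ligand-containing late endosomes or lysosomes of permeabilized cells. That fits separate sorting. Detergent cannot bring back a digested tag, however, so a claim of recycling would still need the normal follow-up, including lysosomal protease inhibitors and anti-receptor staining.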